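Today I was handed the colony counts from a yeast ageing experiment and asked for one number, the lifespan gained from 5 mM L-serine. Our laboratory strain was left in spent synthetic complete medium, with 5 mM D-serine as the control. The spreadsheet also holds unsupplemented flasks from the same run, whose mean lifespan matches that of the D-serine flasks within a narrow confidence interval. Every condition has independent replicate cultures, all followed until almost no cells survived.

The usual calculation is L minus D, and its weakness is that it understates the total benefit whenever the D-isomer prolongs life too. That can happen with serine at around 10–30 mM, even though D-serine cannot stand in for the nutrient. An argument from metabolism or unchanged pH would therefore not satisfy me.

Here, however, I have survival itself to go on. The D-serine and unsupplemented flasks agree closely, in this strain, in this medium and at the only dose I was asked about. That is also what I would expect at 5 mM. There is no appreciable control benefit to subtract by accident, so the usual calculation is right.

I will express each flask's counts as a fraction of its starting stationary-phase count and obtain its mean lifespan from the area under that survival curve. Then I will subtract the D-serine average from the L-serine average and calculate a confidence interval, treating flasks as the replicates. That goes into the report as the gain at 5 mM.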